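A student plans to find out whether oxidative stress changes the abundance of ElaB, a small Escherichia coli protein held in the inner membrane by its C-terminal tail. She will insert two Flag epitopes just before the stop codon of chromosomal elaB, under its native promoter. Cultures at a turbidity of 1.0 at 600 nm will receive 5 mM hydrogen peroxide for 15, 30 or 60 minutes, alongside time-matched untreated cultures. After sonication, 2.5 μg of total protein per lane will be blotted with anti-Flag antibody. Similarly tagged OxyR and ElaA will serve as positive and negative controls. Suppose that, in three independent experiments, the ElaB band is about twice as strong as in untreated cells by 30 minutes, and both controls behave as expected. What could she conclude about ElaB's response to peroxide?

The band responds to the amount of Flag epitope at ElaB's size in a fixed amount of total protein. With one chromosomal copy under its native promoter, that is a fairly direct measure of ElaB's share of cellular protein. So let's ask what could double it if peroxide did nothing to ElaB.

Growth phase is our first candidate, because ElaB rises as cells approach stationary phase. The time-matched cultures account for that, and if they move further towards stationary phase while the treated cells stall, we would tend to underestimate induction. Uneven recovery of membranes could also change the band, but sonicated total protein retains membrane fragments provided we don't pellet them. We would need a repeatable twofold recovery bias, and the steady ElaA control also argues against a general loading or detection effect.

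Then we have the tag, which puts a charged sequence beside the membrane anchor and could affect insertion or function. However, we are asking about abundance, and the same tagged protein is present in both arms. Any constant effect on stability or detection cancels in the ratio. To create this result, the tag would have to cause peroxide-specific accumulation, for example by making an unstable protein whose degradation slows under stress. That is conceivable, but nothing here points to it, and the native expression signals are intact. Loss of function alone would not undermine the measurement.

If ElaB did not respond, we would expect matching treated and untreated bands at each time. She instead sees a reproducible difference with working controls, so she can conclude that 5 mM peroxide raises ElaB abundance, measured as the tagged protein, about twofold relative to untreated cells within 30 minutes. Whether that comes from faster synthesis or slower turnover, and whether ElaB protects the cells, are separate questions.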